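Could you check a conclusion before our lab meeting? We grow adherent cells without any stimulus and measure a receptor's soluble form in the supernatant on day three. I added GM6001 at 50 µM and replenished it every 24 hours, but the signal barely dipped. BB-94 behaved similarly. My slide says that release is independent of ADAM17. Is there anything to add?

Change the slide to say that ADAM17 is unresolved. Both drugs can miss ADAM17-dependent release over several unstimulated days, despite replenishment. This is not widely documented, so let stable knockdown decide in your system. Repeat the collection with two independent ADAM17 shRNAs and a non-targeting control, confirming depletion at the beginning and end. If both reduce soluble receptor per cell, ADAM17 contributes. Only a precisely measured lack of effect after strong depletion argues against a major role. For support, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, looking for inhibition by TIMP-3 alone in viable cells.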